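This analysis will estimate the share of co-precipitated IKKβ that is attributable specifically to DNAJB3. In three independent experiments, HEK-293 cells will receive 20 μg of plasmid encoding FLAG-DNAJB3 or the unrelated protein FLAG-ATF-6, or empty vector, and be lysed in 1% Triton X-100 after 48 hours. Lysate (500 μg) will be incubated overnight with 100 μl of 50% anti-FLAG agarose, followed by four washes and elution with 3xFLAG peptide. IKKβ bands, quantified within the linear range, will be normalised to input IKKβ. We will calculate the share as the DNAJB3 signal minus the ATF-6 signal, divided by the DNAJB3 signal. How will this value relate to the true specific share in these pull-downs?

I am asking ATF-6 to reproduce the IKKβ that would come down without any recognition by DNAJB3. My first concern is that ATF-6, a much larger, short-lived ER membrane protein, could be expressed or captured less well. Would that leave too little background to subtract?

It depends on what the background sticks to. Agarose, antibody and tube surfaces are the same in every sample, as is the lysate load, so their contribution hardly depends on bait abundance. Roughly 50 μl of packed resin should leave most antibody unoccupied with either bait. Four detergent-compatible washes should remove loosely held protein, and peptide elution leaves much of the remainder on the beads. Only IKKβ sticking indiscriminately to the bait itself would be undersubtracted. To turn a true share of 70% into an apparent 90%, that unmatched sticking would have to supply a fifth of the DNAJB3 signal. I see little reason to expect so much from a small tag or generic protein surface. Binding through DNAJB3's chaperone function or recruited Hsp70 still counts as attributable to DNAJB3.

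ATF-6 is also an active stress regulator, so it could alter IKKβ abundance. Normalising to input largely handles that, and the empty vector provides an independent background estimate.

I therefore expect the calculated value to approximate the true specific share, with any upward bias small. Similar IKKβ signals in the ATF-6 and empty-vector eluates, with both baits visible on a FLAG blot, would support that reading. The share describes association in these lysates, whether direct or bridged.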